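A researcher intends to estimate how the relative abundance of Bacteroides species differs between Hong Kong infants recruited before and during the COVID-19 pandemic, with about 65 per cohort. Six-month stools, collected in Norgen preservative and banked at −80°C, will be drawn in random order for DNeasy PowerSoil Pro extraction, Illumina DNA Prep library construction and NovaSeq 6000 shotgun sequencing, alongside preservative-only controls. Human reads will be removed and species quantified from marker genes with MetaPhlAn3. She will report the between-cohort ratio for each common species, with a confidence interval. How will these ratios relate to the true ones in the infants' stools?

The ratios should be close to the true ones, within the sampling uncertainty shown by their confidence intervals.

Extraction, library and sequencing batches can shift measured abundances, but to mimic a cohort difference they would need to line up with cohort. Here the banked stools are drawn in random order, so both cohorts are spread across the batches. Batch variation therefore adds a little scatter, which the intervals include, without systematically favouring either group.

Both cohorts also share the preservative, freezing conditions, kits and marker database. A species that is consistently over-recovered or under-recovered is affected in both, so that factor largely cancels in its ratio. Cancellation is not exact for proportions when the surrounding communities differ, but the remainder should be small beside the variation among infants. Common Bacteroides species are also abundant enough in carriers to be well above reagent background, which the controls will show.

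Because Bacteroides carriage varies greatly at six months, about 65 infants per cohort will give fairly wide intervals, and she can read the ratios as fair estimates at that precision.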